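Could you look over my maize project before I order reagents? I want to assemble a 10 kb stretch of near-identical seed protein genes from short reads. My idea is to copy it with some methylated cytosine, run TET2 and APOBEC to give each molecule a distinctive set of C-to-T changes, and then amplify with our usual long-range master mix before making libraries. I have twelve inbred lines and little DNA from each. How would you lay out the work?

What catches my eye is the usual master mix following conversion of a 10 kb template. DNA that long, once converted with TET2/APOBEC, amplifies poorly or not at all with standard dNTPs, but efficiently when 5-methyl-dCTP is present. Order enough for two stages. Nobody knows why it helps, and it has only been noted in passing at one human region, so check it in maize before using all twelve lines.

1. Copy the target by PCR with equal amounts of dCTP and 5-methyl-dCTP. About 40–60% of cytosines will be methylated at random.
2. Set aside an unconverted aliquot and sequence it, so that you can restore the original bases later.
3. Protect the methylated cytosines with TET2, and deaminate the others completely with APOBEC. Don't substitute bisulfite, which is workable to about 5 kb.
4. Choose nested primers whose sites largely resist conversion on one strand. Use a long-range polymerase that reads uracil and accepts the modified nucleotide, which your usual enzyme may not do.
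5. Put 5-methyl-dCTP into this PCR too. It pairs with G as cytosine does, so your marks survive. Try 1:1 with dCTP first, although the best ratio at this stage isn't established.
6. For one line, run a second reaction from the same converted DNA with standard dNTPs. Hold total cytosine nucleotide, magnesium and cycling equal, and compare the 10 kb bands on a gel.
7. Review your library protocol for methylation-sensitive steps, because the product will carry artificial methylation. The additive's effect on fidelity is also unsettled.

If both lanes are empty, examine template integrity, primers and polymerase. An empty standard lane alone is no reason to discard the DNA as damaged. If standard dNTPs do at least as well, use them. If the additive gives more full-length product, use it for all twelve lines.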